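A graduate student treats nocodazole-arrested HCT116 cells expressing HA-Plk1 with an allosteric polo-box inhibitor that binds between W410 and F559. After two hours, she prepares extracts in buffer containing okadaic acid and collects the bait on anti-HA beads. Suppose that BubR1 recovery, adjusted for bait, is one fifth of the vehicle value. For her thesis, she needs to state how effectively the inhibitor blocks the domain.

**1. Can she report 80% direct inhibition?**

No, because her measurement combines blocked binding with any loss of docking sites. Cdk1 creates the site on BubR1, and suppressing Plk1 probably lowers Cdk1 activity by interrupting positive feedback. Indirect loss can take away about a third to over half of the signal, even under her nocodazole and okadaic acid conditions. If it took half, a 60% block would be enough to leave one fifth. Switching to Bub1 would bring the same problem.

**2. What should she measure, and how?**

She should measure PBIP1/CENP-U, on which Plk1 makes its own docking site. Her antibody must recognize the phosphorylated protein, and her gel must separate this slower species from the rest. For each precipitate, she calculates R = (phospho-PBIP1 − background) / HA-Plk1. The fraction remaining is F = R(inhibitor) / R(vehicle), making apparent inhibition 1 − F.

She must also quantify phosphorylated and underphosphorylated PBIP1 separately in the starting extracts, since a steady total does not show that priming survived. A weaker shifted band calls for less inhibitor or a briefer treatment.

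**3. How can she tell whether the loss is direct?**

She repeats everything with HA-Plk1 F559D, after showing in vitro that it still holds phosphopeptide and withstands her inhibitor. Direct action predicts a reduced F for wild type and an F close to 1 for F559D. A decline on fully resistant bait must be indirect or off-target. The expression 1 − F(wild type) / F(F559D) estimates direct inhibition, although it is unvalidated and requires indirect effects to multiply recovery by the same factor in both lines. Since F559D can go on priming PBIP1, she still needs the extract check in wild-type cells.

The supporting evidence is modest, and experience differs among laboratories. She, and anyone following her, should reprobe the resistant precipitates for BubR1 to learn how much indirect loss their own cells show.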